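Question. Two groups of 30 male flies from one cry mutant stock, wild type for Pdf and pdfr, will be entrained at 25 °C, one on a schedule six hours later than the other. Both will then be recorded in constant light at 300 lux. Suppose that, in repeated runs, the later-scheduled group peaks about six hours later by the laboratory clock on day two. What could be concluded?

Model answer. This is a phase comparison at a single stimulus level, which can mislead when the groups respond differently to that level. Flies lacking both CRY and PDF are an example: for unknown reasons, they look delayed against cry controls in dim light and advanced in bright light, so that comparison needs several intensities.

That reversal requires a group without PDF signaling, and there is none here. Both groups have the same cry genotype, whose phase barely moves between 30 and 1,000 lux. They differ only in their previous schedule, and the offset matches it.

The ordinary reading therefore stands: entrainment set the timing of activity, and that timing persisted into constant light. Report the difference in circular means, its confidence interval and the recording conditions. The one intensity is sufficient.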